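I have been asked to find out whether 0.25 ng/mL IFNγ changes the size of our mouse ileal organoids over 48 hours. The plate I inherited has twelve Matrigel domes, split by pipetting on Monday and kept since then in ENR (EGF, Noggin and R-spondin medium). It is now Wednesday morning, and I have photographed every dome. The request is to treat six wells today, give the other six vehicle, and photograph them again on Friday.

I should dose today, exactly as requested. The schedule would need changing if I were putting IFNγ onto fragments that had just been broken up. In those first minutes the tissue is injured, and even 0.25 ng/mL reduces how many pieces become organoids, which is easily misread as slower growth. In mouse small-intestinal cultures, 90 minutes without cytokine is enough to avoid that loss. These domes have had two days in plain ENR, so further waiting would gain me nothing.

The length of treatment is also fine. Stem cell depletion is a concern at five days of exposure, and I will be finished after two.

I will assign the wells at random, replace their medium with 500 µL of ENR containing IFNγ or vehicle, and take Friday's pictures with today's microscope settings. For each well, I will divide Friday's mean organoid area by Wednesday's and compare those ratios between the groups, recording viable counts alongside. I can read any difference in the ordinary way, as the response of established organoids to this dose.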